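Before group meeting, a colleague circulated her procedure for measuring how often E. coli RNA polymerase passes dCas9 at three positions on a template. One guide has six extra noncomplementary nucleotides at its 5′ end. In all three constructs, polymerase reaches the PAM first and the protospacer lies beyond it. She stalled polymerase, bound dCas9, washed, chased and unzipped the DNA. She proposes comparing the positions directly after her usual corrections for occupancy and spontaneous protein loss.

Her comparison can go ahead. An unpaired 5′ extension weakens dCas9 when polymerase arrives from the PAM-distal side, where the tail probably helps the guide peel off the DNA. That is also where an extension that bridges to the displaced strand strengthens the block. Here polymerase meets the PAM-proximal face, so it does not begin by displacing the guide's 5′ end, and such extensions are not expected to matter. She can keep all three guides, apply her usual corrections and compare positions, expecting read-through near zero at each.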